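Dear colleague,

An immunologist would take it for granted that two preparations of alpha-1-antitrypsin, matched for concentration and buffer, are interchangeable. But medium from blood cells treated with this protein curbs an inflammatory signal with some products and hardly at all with others. The difference probably lies in a thiol group freed during certain purifications.

Flour analysts have comparable trouble when measuring the starch that resists digestion. A fresh enzyme lot, labelled with the same activity, can shift wholemeal results substantially, and by different factors for different flours, although the kit controls still pass. The reason remains uncertain.

In neither field does the routine check cover the property that matters. I thought of both on reading your outline.

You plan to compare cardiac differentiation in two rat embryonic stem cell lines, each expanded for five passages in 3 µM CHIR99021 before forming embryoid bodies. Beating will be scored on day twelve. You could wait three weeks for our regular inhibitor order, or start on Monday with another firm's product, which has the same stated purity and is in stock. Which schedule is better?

Starting on Monday changes a source with no overlap, so any hidden difference would pass straight into your results. Purity and molarity are your equivalent of matched protein and buffer, and healthy colonies are your kit controls. Nor can you count on an effect cancelling between lines, any more than between flours. You might report an inherent difference in cardiac potential that really arose during expansion.

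I would wait. In rat embryonic stem cells, another firm's CHIR99021 can double the aneuploid fraction, or worse, in about three passages without noticeably changing growth or death. The chromosome most affected varies with the line, and impurities are only a suspected explanation. If you want the other product as a backup, test it when our order arrives. Divide a karyotyped vial of each line between the two, passage at least three times at 48-hour intervals, and read about 55 G-banded metaphases per culture. Let it near your working stocks only if the confidence interval rules out a loss of euploidy that you couldn't accept.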